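An assay keyed to one version of a thing can be silent about its other versions. That links two items in my reading.

A genetic shortcut for spotting livestock strains of Staphylococcus aureus CC398 recognises the branch prevalent on European and North American farms. A separate Chinese animal branch gets classed as human, so pigs can seem to have caught it from people.

A magnetic resonance assay for calcium in red cells counts a binder's two sharp peaks. Some calcium sits in a third form, probably protein-bound, whose peak is too broad to see at room temperature, and it drops out of the sum.

Next comes the brain bank job.

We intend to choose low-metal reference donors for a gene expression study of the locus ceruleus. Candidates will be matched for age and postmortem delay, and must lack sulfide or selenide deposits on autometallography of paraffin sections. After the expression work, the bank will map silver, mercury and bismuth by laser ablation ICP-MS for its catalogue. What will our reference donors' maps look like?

Our definition of "low" rests on one recognisable version of the target, so carriers of other versions will land in the wrong group. Reactive inorganic deposits match the familiar branch and the sharp peaks. Undevelopable metal matches what goes uncounted. With carriers among our references, a real expression difference could be diluted.

I should expect metal in half or more of these maps, most commonly silver, despite the stain's superior sensitivity. That is a provisional figure peculiar to this nucleus, and probably reflects chemical form.

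Unlike a fuller genetic analysis, though, ablation can't simply overrule the first test, because it misses tiny deposits. I'll move mapping ahead of group assignment, use both methods on all donors, and label only double negatives "metal undetected". For double positives, maps won't settle what the grains contain. Before cataloguing any as silver, I'll require their loss from an adjacent section pretreated with potassium cyanide.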